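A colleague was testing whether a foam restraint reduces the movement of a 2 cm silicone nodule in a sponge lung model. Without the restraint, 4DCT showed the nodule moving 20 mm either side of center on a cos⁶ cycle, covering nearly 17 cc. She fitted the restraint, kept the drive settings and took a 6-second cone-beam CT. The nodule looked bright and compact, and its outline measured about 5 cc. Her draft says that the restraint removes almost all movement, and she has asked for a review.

This scan cannot support the conclusion, because a restraint that did nothing could give the same volume. With cos⁶ motion, the nodule spends much of its time near exhale. Other positions enter only a few projection angles and become faint smears that fall outside the contour.

For a 2 cm target, expect the full envelope up to 10 mm amplitude, followed by an abrupt collapse. From 15 mm, the contour stays near 1.2 times the static volume. Here that is 1.2 × π × 2³/6, or about 5 cc. Brightness offers no reassurance, since a collapsed contour tends to look denser than a complete, time-averaged one.

She should repeat the 4DCT with the restraint fitted and add a 60-second cone-beam scan. She should then outline the maximum intensity projection and both cone-beam images at −600 HU, clean them in one lung window and register on the stationary housing. The restraint works only if the slower acquisitions also show a small envelope. The transition is not established for silicone in sponge, which makes that direct check essential.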